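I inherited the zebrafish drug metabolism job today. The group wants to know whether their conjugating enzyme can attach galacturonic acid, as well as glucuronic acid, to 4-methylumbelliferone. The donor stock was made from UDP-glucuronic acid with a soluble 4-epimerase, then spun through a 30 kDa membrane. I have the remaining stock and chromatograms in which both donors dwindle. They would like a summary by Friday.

Would these traces look different if only the glucuronic acid donor were used? Perhaps they wouldn't, since a little epimerase slipping through could keep topping it up from its partner.

So I need to see the conjugates. They have identical masses, which means separating them chromatographically. I'll also mix fresh UDP-glucuronic acid into the stock, leave out the fish enzyme, and see whether it epimerises over our whole incubation. If so, I'll repurify and recheck. I'll say yes only if the galacturonide forms with stock that passes that test.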